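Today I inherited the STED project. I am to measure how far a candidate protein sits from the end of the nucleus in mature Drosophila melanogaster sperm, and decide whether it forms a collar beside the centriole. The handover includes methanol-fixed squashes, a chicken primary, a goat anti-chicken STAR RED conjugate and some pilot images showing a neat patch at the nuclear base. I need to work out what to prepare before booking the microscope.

A STED image records where the dye sits, and here the dye rides on goat IgG. Most goat and donkey secondaries settle at this part of mature fly sperm without a primary, so I could be precisely measuring the secondary's own binding site. Better resolution cannot tell me why it bound, and having a chicken primary does not protect me.

I will remove the IgG by using an anti-IgY VHH, if obtainable, or labeling the primary itself. For that I need carrier-free IgY at 2 mg/mL in 0.1 M bicarbonate, pH 8.3, an hour with a tenfold molar excess of NHS-ester dye, and a desalting column. I will lose some brightness.

My control must be mature sperm, since younger cells can look deceptively clean. They will get the VHH alone, or nonimmune IgY at matching dye load and concentration, with identical incubation and STED settings. Direct labeling is only an inference from a few clean conjugates, so I need to see that blank myself. Then I will check that the patch disappears in sperm lacking the protein before measuring distances.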